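A fluorescent tag is meant to show where a protein lives. In nematode neurons, however, mNeonGreen makes spots unaided, probably by clumping. Lowering expression or moving it may not help, whereas a different fluorophore can reveal whether the spots are real.

A capture tag is meant to retrieve the RNAs that a drug binds. Built into the probe, it can collect so much unrelated RNA that the target is hidden, probably through its own stickiness. Both tools have joined the process that they should merely report.

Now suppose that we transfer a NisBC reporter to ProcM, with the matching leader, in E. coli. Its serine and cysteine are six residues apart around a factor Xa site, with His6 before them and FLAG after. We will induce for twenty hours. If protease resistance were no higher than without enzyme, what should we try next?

Here too, the detection equipment is present during the event. Those tags add false signal, while ours could remove a true one, sending us off to redesign a perfectly good ring.

To a synthetase, the tags are substrate, and each new enzyme may judge them differently. ProcM, for all its promiscuity, can fail on a FLAG reporter that NisBC cyclizes. So first replace FLAG with HA, changing nothing else, and compare them against no-enzyme controls. HA can rescue cyclization, probably because it is less charged, though evidence is limited. If it doesn't, test a natural substrate for dehydration, at 18 Da lost per site.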